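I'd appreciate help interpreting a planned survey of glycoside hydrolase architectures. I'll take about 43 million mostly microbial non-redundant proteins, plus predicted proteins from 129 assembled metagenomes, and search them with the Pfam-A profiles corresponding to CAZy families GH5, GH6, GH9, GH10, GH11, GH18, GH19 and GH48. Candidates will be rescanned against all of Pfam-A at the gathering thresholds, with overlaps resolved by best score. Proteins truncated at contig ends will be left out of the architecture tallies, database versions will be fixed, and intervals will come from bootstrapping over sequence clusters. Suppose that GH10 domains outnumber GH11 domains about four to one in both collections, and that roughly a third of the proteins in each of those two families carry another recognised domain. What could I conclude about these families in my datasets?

The profile search is the first step that could shape your result, since Pfam models can miss divergent enzymes or confuse relatives. However, GH10 and GH11 have unrelated folds and well-conserved catalytic domains, so swapping between them is implausible. GH10 shares its barrel fold with GH5, but gathering thresholds and best-score resolution should leave little confusion. Erasing a fourfold difference would require missing about three quarters of GH11 domains while finding nearly every GH10, which is very unlikely.

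Dropping truncated proteins also does more than tidy the data, because long, modular genes cross contig ends more often. Together with accessory domains that Pfam doesn't recognise, this probably lowers the multidomain fraction somewhat, particularly in the metagenomes. That qualifies the exact percentage but leaves the broad pattern intact.

You could conclude that GH10 domains are about four times as common as GH11 domains in both collections, and that the two families are similarly likely to carry another recognised domain, at roughly a third of complete proteins. Most therefore have no additional recognised domain, although some will have unannotated modules. These are sound statements about sequence counts and architectures in your datasets, without implying the same ratio of expression or xylanase activity.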